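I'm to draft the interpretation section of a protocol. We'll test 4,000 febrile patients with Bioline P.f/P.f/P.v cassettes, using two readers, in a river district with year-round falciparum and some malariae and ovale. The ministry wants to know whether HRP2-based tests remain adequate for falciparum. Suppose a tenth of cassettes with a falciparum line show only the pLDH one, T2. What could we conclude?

That fraction assumes that everything bearing one marker is one organism. Specificity is only ever shown against a finite list, and neighbours left off it can end up counted as the target. I remember that a supposedly specific PCR for the wilt fungus Verticillium dahliae can also amplify a lookalike from the same host plants. The cause there is unknown, but the counting error could carry over.

Our neighbours are malariae and ovale, which WHO's falciparum and vivax panels don't cover. Both can give T2 alone, just as falciparum with hrp2/3 deletions would. If they made up a tenth of infections and most reacted, a true HRP2-negative share of 2% would look like roughly 10%. The ministry might replace its tests over deletions that are actually rare.

So I could conclude only that these patients have malaria of unresolved species. The protocol will count them as malaria positive and withhold them from falciparum totals, with no "presumed falciparum" category. We'll collect dried blood spots before prompt treatment covering falciparum, run four-species PCR, and investigate deletions only in confirmed falciparum. Other laboratories have had mixed results, so I'll also require a table of line pattern against PCR species to establish our own cross-reaction rates.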